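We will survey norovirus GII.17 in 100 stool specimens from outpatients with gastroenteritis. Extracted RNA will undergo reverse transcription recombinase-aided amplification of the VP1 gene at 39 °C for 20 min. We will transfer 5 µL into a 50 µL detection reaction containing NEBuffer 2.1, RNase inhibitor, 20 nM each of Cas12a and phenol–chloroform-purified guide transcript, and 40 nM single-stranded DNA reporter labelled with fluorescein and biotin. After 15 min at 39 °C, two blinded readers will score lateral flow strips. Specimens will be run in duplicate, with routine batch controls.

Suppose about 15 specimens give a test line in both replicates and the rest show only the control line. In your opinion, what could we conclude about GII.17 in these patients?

The first thing I would consider is whether the reporter could be cut without viral target. Cas12a needs guide-matched DNA to switch on appreciable collateral cleavage, and 20 nM enzyme and guide for 15 minutes is a modest exposure. Leftover transcription template in the guide, or a contaminating nuclease, could cause background, but those reagents go into every tube. Background strong enough to give test lines should also appear in your negative controls and across the other 85 specimens. It would not repeatedly select the same 15. Those clean strips also show that the reporter amount suits the strips.

Amplicon carryover is possible because you open tubes after amplification. However, it would tend to give discordant duplicates or positive blanks, so it is an unlikely explanation for this pattern if your batch controls behave.

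The genotype assignment rests on your primers and guide distinguishing GII.17 from other noroviruses. VP1 is the appropriate gene for that, and requiring both amplification and guide recognition makes substantial cross-reaction unlikely with a sound design. Sequencing a few positives would confirm it.

I would conclude that GII.17 RNA was detected in about 15% of these outpatients, with a 95% confidence interval of roughly 9–23%. That indicates GII.17 is circulating in this group and is a likely cause of illness in most of those positive. The remaining patients had no detectable GII.17, although they could have other genotypes, other pathogens or viral loads below the assay's limit.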